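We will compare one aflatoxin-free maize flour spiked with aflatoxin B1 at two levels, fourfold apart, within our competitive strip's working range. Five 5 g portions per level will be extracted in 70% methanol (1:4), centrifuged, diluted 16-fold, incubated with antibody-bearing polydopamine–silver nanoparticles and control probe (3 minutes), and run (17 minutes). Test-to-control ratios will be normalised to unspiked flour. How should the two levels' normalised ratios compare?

The extract starts in 70% methanol, which would be enough to impair antibody binding and disturb flow if it reached the strip undiluted. The 16-fold dilution brings it to about 4.4%, a level that aflatoxin immunoassays generally tolerate, and also dilutes co-extracted oil and pigment. Both spike levels and the unspiked reference contain the same flour and solvent, so any small remaining effect is shared and largely removed by normalisation. It will not change the comparison.

The result will therefore be read as a normal competitive assay. During the 3-minute incubation, aflatoxin B1 occupies antibody sites on the nanoparticles, leaving fewer available to bind the immobilised toxin conjugate at the test line. More toxin gives a fainter test line, while the separate control probe gives a line that should stay roughly constant. Unspiked flour is set to 1, the lower spike should fall below 1, and the higher spike should fall further.

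Extraction and dilution together reduce the concentration about 64-fold at both levels, preserving the fourfold difference in toxin. The ratios need not differ fourfold, however, because the response is sigmoidal against log concentration. As a rough illustration, with a logistic slope of 1, levels at half and twice the half-inhibition concentration would give normalised ratios of about 0.67 and 0.33. The actual values will depend on the slope of our curve and where the spikes lie on it.

We will report the mean and standard deviation of the five portions at each level. With both levels inside the working range, we expect **the higher spike to give a clearly lower normalised ratio**, by a margin well beyond ordinary scatter between portions.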